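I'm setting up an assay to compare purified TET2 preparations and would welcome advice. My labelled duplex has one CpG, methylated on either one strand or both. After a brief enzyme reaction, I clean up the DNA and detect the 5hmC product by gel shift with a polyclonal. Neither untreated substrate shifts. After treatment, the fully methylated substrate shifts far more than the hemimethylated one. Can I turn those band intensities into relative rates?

You first need to show that the antibody sees both products equally. One oxidation turns your hemimethylated substrate into hmC/C and your fully methylated substrate into hmC/mC. A polyclonal can shift hmC/mC and hmC/hmC clearly while leaving hmC/C almost entirely free, so identical turnover could produce your gel. Extra antibody need not rescue it. Your blank untreated lanes show only that mC is insufficient by itself.

Order your sequence as synthetic hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C standards. Anneal with extra unlabelled strand, and keep some single-stranded hmC oligo as a positive control. Incubate 0.75 nM probe overnight at 4°C with a few micromolar competitor duplex, starting the antibody titration at 1:100 and 1:200. Resolve on a cold native gel and plot shifted/(shifted + free).

Look hardest at hmC/C versus hmC/mC. The effect is documented for only one polyclonal, so yours may differ. If those curves separate, do not derive rates from the duplex shifts. Fully denature the products and quantify hmC by dot blot against standards treated the same way.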